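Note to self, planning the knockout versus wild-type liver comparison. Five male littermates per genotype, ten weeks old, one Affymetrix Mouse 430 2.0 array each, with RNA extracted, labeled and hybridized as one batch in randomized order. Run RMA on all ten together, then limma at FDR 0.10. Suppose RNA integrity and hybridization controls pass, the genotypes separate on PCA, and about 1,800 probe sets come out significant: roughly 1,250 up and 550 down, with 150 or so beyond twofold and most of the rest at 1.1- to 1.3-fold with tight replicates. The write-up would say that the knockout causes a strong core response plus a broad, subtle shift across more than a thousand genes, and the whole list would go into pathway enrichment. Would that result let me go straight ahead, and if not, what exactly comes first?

A single randomized batch makes processing confounds unlikely, and matched male littermates remove the obvious age and sex explanations. An FDR of 0.10 allows roughly 180 false calls among 1,800, so ordinary multiple testing would not explain the long tail. Probe sets are not genes, and I must collapse them before quoting a count, but that is bookkeeping. The 150 large changes would probably survive any reasonable analysis.

The small changes depend more on what RMA does with these arrays. It receives ten intensity distributions and forces them to be identical, without knowing the genotypes. If the knockout really changes the distribution, for instance by lowering a set of abundant liver transcripts, unchanged probes move up in rank and are assigned higher values. The same displacement would occur in all five knockouts, and limma would see a small, consistent difference and call it significant. Tight replicates therefore cannot distinguish biology from this artifact. Nor can PCA, while good RNA and hybridization controls do not test the normalization assumption.

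Is that plausible here? The strong responders are only about 0.3% of roughly 45,000 probe sets, so by themselves they should distort little outside the sparse bright end. But my proposed claim is a broad response with more than twice as many increases as decreases, mostly of a size that modest normalization bias could produce. That imbalance could be real, or it could partly be compensation for changes in the opposite direction. Enrichment would not sort this out, because expression level is related to gene function, and an intensity-dependent bias can yield convincing pathways.

I would not go straight ahead. First I would test the normalization using the existing CEL files, comparing unnormalized intensity distributions and MA plots by genotype, then repeating limma after invariant-set normalization, which does not force identical distributions. Only changes that keep their direction and approximate size would go into enrichment, and I would claim a broad shift only if most of the tail survives. I am fairly confident in the strong core, while the subtle shift remains uncertain until that comparison is done.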